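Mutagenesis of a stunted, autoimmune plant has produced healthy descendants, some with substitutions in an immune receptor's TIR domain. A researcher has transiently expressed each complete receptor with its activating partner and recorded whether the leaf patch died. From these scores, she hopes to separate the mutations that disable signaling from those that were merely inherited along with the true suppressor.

Each score arises from the combined effects of TIR activity, protein abundance and the surrounding complex. Either of the last two might offset weak activity, so a dead patch is compatible with a defective domain.

It follows that you should also test each substitution in an autoactive TIR fragment, expressed by itself, against the wild-type fragment. Measure accumulation in both formats by immunoblot before collapse. If accumulation is normal, consistently reduced death in either format implies impairment. Only variants active in both remain candidate passengers. Disagreements have had little genetic validation, so follow them with crosses.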